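Whatever is packed inside dense material tends to be undercounted. Grind a kidney stone briefly by hand and it may grow nothing, probably because its few microbes remain inside the grit. Beat it to a slurry and colonies can appear.

Or stain an intact mouse embryo for RNA. A weak facial gene can seem to start late, possibly because the probe penetrates poorly, whereas frozen sections reveal it earlier. Each time, preparation decides what gets counted.

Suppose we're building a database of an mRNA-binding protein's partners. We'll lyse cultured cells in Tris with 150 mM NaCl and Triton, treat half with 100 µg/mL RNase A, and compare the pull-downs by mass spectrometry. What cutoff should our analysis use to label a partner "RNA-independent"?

That label rests on nothing happening inside a particle, which is also what you'd see if the reagent stayed outside. The protein coat corresponds to the stone or tissue, and bridging RNA to what went undetected. We'd undercount RNA bridges whichever cutoff we chose.

So change the data you collect. At 150 mM NaCl, some particles survive this digestion, probably because they're compact. Digest at 450 and 600 mM too. Since salt itself can dislodge proteins, pair all three with enzyme-free tubes. Normalise to bait, then calculate treated over untreated. Reserve your label, provisionally, for partners that stay near one throughout, and enter those lost to salt alone as unclassified.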